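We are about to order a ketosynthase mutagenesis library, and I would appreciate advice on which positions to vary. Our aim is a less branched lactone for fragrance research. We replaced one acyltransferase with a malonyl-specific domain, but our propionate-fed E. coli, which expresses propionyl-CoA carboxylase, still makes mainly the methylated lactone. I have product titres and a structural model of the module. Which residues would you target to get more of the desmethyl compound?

Hold the order, because your enzyme may simply lack malonyl-CoA. In propionate-fed cells, that shortage can make a working malonyl domain produce mostly methylated material. Install matC and matB so the cells import and activate malonate, then supply 20 mM each of neutralized malonate and propionate. Include controls omitting the genes, malonate or both. The ratio may swing a hundredfold or more, though that is not established for every domain, so check that your desmethyl titre climbs. Revisit mutagenesis if methyl product still dominates after LC-MS confirms that malonyl-CoA has increased.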